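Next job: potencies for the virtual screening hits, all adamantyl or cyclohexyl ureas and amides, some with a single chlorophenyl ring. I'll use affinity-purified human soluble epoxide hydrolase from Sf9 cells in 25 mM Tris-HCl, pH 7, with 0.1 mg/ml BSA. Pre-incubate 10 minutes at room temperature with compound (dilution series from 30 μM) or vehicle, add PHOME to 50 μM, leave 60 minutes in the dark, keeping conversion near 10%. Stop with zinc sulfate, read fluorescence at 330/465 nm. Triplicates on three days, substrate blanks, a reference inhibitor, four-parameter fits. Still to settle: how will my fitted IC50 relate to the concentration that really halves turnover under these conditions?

Your fit will track turnover as long as blank-subtracted fluorescence is proportional to product, so the first thing to consider is whether the compounds could dim the signal and mimic inhibition. Adamantyl and cyclohexyl ureas and amides have essentially no absorbance at 330 or 465 nm, and a lone chlorophenyl ring absorbs well below your excitation wavelength. Collisional quenching is also too weak: at 30 μM, diffusion-limited encounters with a fluorophore living a few nanoseconds would remove roughly 0.1% of the signal. You would need losses of tens of percent near the midpoint to shift a potency appreciably.

The other question is whether a 60-minute endpoint represents the rate. At 10% conversion, the vehicle wells slow only slightly through substrate depletion, which would raise the IC50 by roughly a few percent at most. The resulting 5 μM or so of product should remain in the approximately linear fluorescence range, and your substrate blanks account for spontaneous hydrolysis.

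Your fitted IC50 should therefore match the added concentration that halves turnover under these conditions, within ordinary experimental error, for curves running from vehicle activity down to the blank. I would run the assay as planned and report the values with the enzyme, PHOME and BSA concentrations, listing hits that never reach half inhibition as greater than 30 μM.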